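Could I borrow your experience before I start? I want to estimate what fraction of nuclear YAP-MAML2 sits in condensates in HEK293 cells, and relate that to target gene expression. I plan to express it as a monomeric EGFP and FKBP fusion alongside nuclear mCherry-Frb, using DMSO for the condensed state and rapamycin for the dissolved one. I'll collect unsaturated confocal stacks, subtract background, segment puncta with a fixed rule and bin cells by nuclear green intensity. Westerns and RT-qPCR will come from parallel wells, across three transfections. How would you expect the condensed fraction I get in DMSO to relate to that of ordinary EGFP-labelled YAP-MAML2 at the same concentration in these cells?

Let's start with what this switch relies on. FKBP and Frb were developed as tags for soluble proteins, and they work because both are small, folded and essentially ignore each other until rapamycin arrives. We also need the host protein to tolerate a tag. A condensing protein is a more demanding host, since weak extra contacts can shift its saturation concentration.

So could FKBP or its partner move our baseline? We would need added self-association, appreciable binding to Frb, or a substantial solubility change. Wild-type FKBP is monomeric, unlike its engineered self-associating variants, and adds only about 12 kDa to a very large fusion already carrying a fluorescent protein. In DMSO, mCherry-Frb should remain an unbound bystander. YAP-MAML2's own interaction regions are intact and should still dominate.

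We might also wonder about the comparator, because ordinary EGFP dimerises weakly, at roughly 0.1 mM. That is far above likely bulk nuclear concentrations, though enrichment inside puncta could make it contribute a little. Either tag effect would show most near the condensation threshold, where a small shift decides whether puncta appear, and much less above it.

We should therefore expect about the same condensed fraction in DMSO as with EGFP-labelled YAP-MAML2 at matched nuclear concentration: near zero below a similar threshold, then rising along a similar curve. The two fluorophores have nearly the same brightness, so with identical imaging and segmentation, your intensity bins give us a fair comparison, and DMSO is a reasonable baseline.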